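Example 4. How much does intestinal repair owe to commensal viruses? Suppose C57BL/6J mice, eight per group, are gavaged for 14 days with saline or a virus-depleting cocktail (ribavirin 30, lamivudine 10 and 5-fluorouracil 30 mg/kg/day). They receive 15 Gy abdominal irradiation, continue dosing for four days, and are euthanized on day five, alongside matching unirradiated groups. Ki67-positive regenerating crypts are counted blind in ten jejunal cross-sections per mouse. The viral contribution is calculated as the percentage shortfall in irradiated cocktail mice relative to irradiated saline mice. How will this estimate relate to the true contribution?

Let's follow a jejunal crypt cell through the schedule. For two weeks it receives a daily pulse of 5-fluorouracil, which it converts into metabolites that block thymidylate synthase and enter its RNA and DNA. The parent drug clears quickly, but those effects persist for many hours. Then comes 15 Gy, which kills most of its proliferating neighbours. To rebuild the crypt, our cell must repair its DNA and divide repeatedly over the next few days, yet on four of those days we cut its thymidine supply again. Fluorouracil is both an intestinal cytotoxin and a radiosensitiser, and 30 mg/kg daily is a chemotherapy-scale dose. Ribavirin may add a little by depleting guanine nucleotides, while lamivudine is a minor concern.

Could the cell recover during the last drug-free day? A survivor might resume cycling, and even an arrested cell can remain Ki67-positive, so we could miss some of the injury. But a crypt that has lost all its regenerative cells cannot return overnight, so this is unlikely to offset the loss.

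We might hope that the unirradiated groups would correct for toxicity. However, an unirradiated crypt can lose many cells and still be counted, whereas an irradiated crypt may depend on a single survivor. Those controls could therefore have nearly normal counts while the drug sharply reduces regeneration.

We should expect the estimate to overstate the viral contribution, probably greatly, with a large shortfall even if viruses contribute nothing. Some cocktail mice may also reach humane endpoints before day five. To isolate the viral part, we should drop fluorouracil, wash out the remaining drugs before irradiation, verify that viruses really are depleted, and test whether restoring a fecal viral fraction rescues repair. Giving the same regimen to irradiated germ-free mice would help expose any remaining direct toxicity.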